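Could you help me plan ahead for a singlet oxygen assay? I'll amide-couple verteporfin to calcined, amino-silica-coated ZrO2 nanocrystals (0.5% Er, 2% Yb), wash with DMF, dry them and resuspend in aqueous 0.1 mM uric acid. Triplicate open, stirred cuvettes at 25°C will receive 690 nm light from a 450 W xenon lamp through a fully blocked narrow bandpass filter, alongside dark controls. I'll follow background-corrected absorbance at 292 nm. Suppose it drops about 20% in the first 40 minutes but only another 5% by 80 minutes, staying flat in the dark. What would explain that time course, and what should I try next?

Let's first see what steady singlet oxygen production would give. With first-order loss, uric acid would go from 100% to 80% to about 64%. We reach 75%, so the apparent rate constant has fallen roughly threefold, far more than probe consumption explains.

Could the light or carrier be consuming uric acid alone? Uric acid, silica and zirconia barely absorb at 690 nm, the dilute erbium absorbs very weakly, and our filter blocks the ultraviolet. The flat dark control also argues against adsorption or scattering drift, so verteporfin is the credible driver.

Could oxygen be running out? We start with roughly 250 µM and consume only about 20 µM uric acid in an open, stirred cuvette. Slowing the reaction this much would require losing most of the oxygen, which is unlikely.

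The assay was built around dissolved sensitizers whose concentration stays nearly constant during a short exposure. Here we have a limited stock of dye held on a surface, where singlet oxygen is most concentrated, for 80 minutes. Verteporfin photobleaches, and losing roughly two-thirds of its activity is quite plausible.

Our likeliest reading is therefore real photosensitization that fades as verteporfin bleaches. Next we should follow its 690 nm band alongside 292 nm, then add fresh particles at 80 minutes. We expect the band to shrink and fresh particles to restore the rate, while extra aeration does little. We can then compare preparations using initial slopes over the first 10–20 minutes.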